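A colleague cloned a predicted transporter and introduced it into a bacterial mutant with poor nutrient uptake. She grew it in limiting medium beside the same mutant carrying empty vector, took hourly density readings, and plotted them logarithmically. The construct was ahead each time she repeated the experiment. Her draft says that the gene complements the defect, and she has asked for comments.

The draft assumes that the empty vector is harmless. In *E. coli* GR536, intact pBAD30 promotes lysis by a resident ϕ80 prophage, and disrupting the cloning site reduces it. An irrelevant insert can therefore win reproducibly. How widely this happens is unknown, so she should test her own control.

The essential addition is a run that includes the plasmid-free mutant and an inactive or unrelated insert. If both match her candidate while the empty vector lags, the rescue is probably spurious.

Hourly logarithmic plots can conceal brief lysis. She should read every six minutes, inspect linear plots below about OD600 0.25, and repeat in replete medium, where a persistent dip argues against starvation. Spotting tenfold dilutions of supernatant from that period onto a sensitive lawn will test for phage.

If the control lyses, she should remove any FRT-flanked resistance cassettes with FLP, adopt the inactive insert as her control, and confirm that it tracks the plasmid-free host. Her claim stands only if an advantage remains specifically in limiting medium.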